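When you infer enzymes from the excreted metabolites of an isothiocyanate, a cyclic mercaptopyruvate conjugate (the 4-hydroxy form) looks like proof that the cysteine conjugate was transaminated, because the cysteine nitrogen is gone. Isolating it does not establish that route.

Adult cabbage stem flea beetles that ingest sulforaphane's cysteine conjugate yield two related products in fecal extracts: the hydroxy form, and a 4-amino analogue, one dalton lighter, that keeps the nitrogen. The amino form partly converts to the hydroxy form during solid-phase extraction and preparative HPLC, although this rests on unquantified observations. The hydroxy form is already abundant in stored, acidified crude extracts, so purification is not its only source. How much forms in the animal is unknown.

A possible explanation for the shift is nonenzymatic replacement of the amino group by a hydroxyl. Selective loss of the amino form is a less likely alternative. The amino form itself may arise by enzymatic oxidation of the cysteine conjugate, but transamination could operate in parallel.

Whatever your organism or isothiocyanate, check before choosing enzymes:

1. Run LC-MS on crude extract, alongside a precursor-free diet control. Look for a peak 0.984 Da below the hydroxy form. For sulforaphane, [M−H]− is 296.009 for the hydroxy form and 295.025 for the amino form, which elutes earlier on reversed phase. Its absence does not exclude earlier conversion.

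2. If that peak is present, trace the nitrogen by feeding the [¹³C₃,¹⁵N]cysteine conjugate. The amino form gains four daltons and the hydroxy form three. Both sulforaphane products then appear at m/z 299, so distinguish them by retention time. Retained nitrogen does not show which route makes most of the hydroxy form.

3. Reinject any isolated amino fraction over time. Hydroxy form rising as amino form falls shows conversion. Report that hydroxy amounts may include converted amino form.

A workable way to isolate the amino form is to freeze-dry fecal extract, re-extract with pure water, remove co-eluting nitrile with dichloromethane, run preparative HPLC, and freeze-dry. Expect some conversion anyway.

Neither form is reported from caterpillars or flies fed sulforaphane's radiolabeled parent glucosinolate. Whether the conversion occurs in living animals, in mammalian samples or with other isothiocyanates is not established.

Do not choose genes to clone from either metabolite alone. The first thing to try is testing whether tissue extracts need a keto acid or oxygen to make each product, remembering that not all oxidations require oxygen. Keep both transamination and amino-group oxidation as candidates until an enzyme assay separates them.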